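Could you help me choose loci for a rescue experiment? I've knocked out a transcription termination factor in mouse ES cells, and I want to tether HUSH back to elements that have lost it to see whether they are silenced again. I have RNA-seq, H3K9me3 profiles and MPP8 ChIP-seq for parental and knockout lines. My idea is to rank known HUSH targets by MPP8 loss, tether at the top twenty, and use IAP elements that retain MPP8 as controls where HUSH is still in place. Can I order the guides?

Hold the order, because your controls may have lost HUSH too. MPP8 also binds independently of HUSH, especially at TRIM28-bound LTR elements such as IAPs. That binding can hide or outweigh HUSH loss at a genuine target, so your ranking could put good rescue candidates in the control group.

1. Perform ChIP-seq for TASOR, the defining subunit, alongside MPP8 in both lines. Tag it endogenously if you can, since its antibodies are troublesome. This step matters most. Map TRIM28 as well.

2. Label parental peaks as TASOR plus MPP8 or as MPP8 alone. Draw candidates only from the first set. Don't filter on H3K9me3, which many HUSH sites lack and many MPP8-only sites carry.

3. Divide the candidates by TRIM28 occupancy, repeat family and H3K9me3. Pooling LINE-1 with LTR elements can cancel opposite changes.

4. Calculate log2(knockout/parental) from normalized signal for each protein in each group. Where TASOR drops and MPP8 rises, record HUSH loss with increased independent MPP8 binding.

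5. Examine the MPP8-only peaks. A similar gain at those carrying TRIM28 points to an effect outside HUSH, although it doesn't prove that released MPP8 moved there.

6. Check subunit levels by immunoblot and their association by co-immunoprecipitation. If both are preserved, a targeting defect is plausible and tethering makes sense. Blot for LINE-1 ORF1 protein as a functional check.

7. Now rank uniquely mappable loci by TASOR loss, and choose those whose RNA increases. Controls must retain TASOR and should match the candidates in family and TRIM28 status. If none retain it, use non-targeting guides as your comparison.

The evidence for this behavior comes from one cell type, and its size after your knockout can't be predicted. No rescaling of your current data will replace the TASOR measurement, so for now treat HUSH status at TRIM28-bound loci as unknown.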